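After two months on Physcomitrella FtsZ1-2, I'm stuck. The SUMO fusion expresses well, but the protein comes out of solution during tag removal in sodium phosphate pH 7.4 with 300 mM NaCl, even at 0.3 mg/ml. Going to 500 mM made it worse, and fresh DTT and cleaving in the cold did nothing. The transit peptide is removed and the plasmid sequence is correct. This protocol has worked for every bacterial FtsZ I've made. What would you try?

I'd raise the pH a long way, lower the salt and add nucleotide before cleaving. Unlike typical bacterial FtsZs, Physcomitrella FtsZ1-2 aggregates at neutral pH and in high salt, which fits it getting worse at 500 mM. Sodium also inhibits its activity. Try 50 mM glycine-KOH pH 9.5, 50 to 150 mM KCl, 1 mM magnesium chloride and 5% glycerol from lysis onward, adding 1 mM DTT and 0.5 mM GDP for cleavage.

There are three causes I'd consider, in this order:

- The buffer doesn't suit the free protein. The optimum isn't settled, so set up 50 µl cleavages at pH 9.5, 10 and 10.5 against 50, 100 and 150 mM KCl, with and without GDP. Include your old buffer and a no-protease control. Spin at 20,000 g for 10 minutes and run supernatants and pellets on a gel. If cutting is poor at the most soluble pH, cleave at 9.5 and exchange afterwards.

- The protein is assembling. Removing SUMO may allow bundles to form, which look just like precipitate. Resuspend a fresh pellet in cold, low-salt buffer with 2 mM EDTA and 1 mM GDP, and examine some by negative stain. If it dissolves or shows filaments, cleave without magnesium or GTP, adding EDTA only if you can remove it before any nickel step.

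- SUMO is keeping misfolded protein soluble. Run the uncut fusion on gel filtration in the glycine buffer. If it is mostly in the void, express overnight at 16 °C with 0.1 mM IPTG and cleave only the included peak. Also compare your start site with an AlphaFold model, because transit peptide predictions can leave a sticky stretch or cut into the fold. I'd remove the first 86 residues.

The screen and gel filtration should take about two days with one prep. When scaling up, desalt straight after elution and cleave without rocking, then confirm GTP-dependent pelleting or GTPase activity, since soluble protein isn't necessarily functional. For assembly, use 7.5 µM protein in 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM magnesium chloride and 5% glycerol, with 5 mM GTP at 25 °C.

If nothing helps, try two or three new N-terminal boundaries, an MBP fusion or coexpression with FtsZ2. The uncut fusion may also serve for initial experiments, provided it assembles.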